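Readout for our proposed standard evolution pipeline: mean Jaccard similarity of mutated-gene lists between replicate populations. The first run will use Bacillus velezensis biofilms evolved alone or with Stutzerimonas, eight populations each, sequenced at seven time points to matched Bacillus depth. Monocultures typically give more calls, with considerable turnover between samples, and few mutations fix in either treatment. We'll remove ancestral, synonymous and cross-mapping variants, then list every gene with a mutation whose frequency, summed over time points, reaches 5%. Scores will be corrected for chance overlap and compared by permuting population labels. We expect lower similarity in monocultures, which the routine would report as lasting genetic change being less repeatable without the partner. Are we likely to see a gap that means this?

Matching Bacillus depth removes the obvious imbalance in detection, and your filters deal with shared ancestral variants and reads borrowed from Stutzerimonas. Eight populations per treatment give plenty of permutations, and shuffling whole populations respects the dependence among pairwise scores. So a gap could well be statistically real, and its meaning depends on what gets onto the lists.

A summed frequency of 5% admits a mutation seen once at 5% and never again, or one hovering near 1% in five samples. Each then counts as much as a mutation that sweeps. Since few mutations fix, the lists may be dominated by such minor calls. Monocultures give more calls with considerable turnover, so they probably collect more of these passing entries, whether they are real short-lived lineages, patchy biofilm sampling or errors.

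Suppose every population in both treatments has lasting changes in the same ten genes. Add five private, transient genes to each coculture list, and the Jaccard similarity is 10/20, or 0.50. Add twenty to each monoculture list, and it is 10/50, or 0.20. That is your expected gap, although lasting change is identically repeatable.

Would the chance correction rescue it? Random lists of that size drawn from about 4,000 genes have a similarity below 0.01, so subtracting that barely changes either score. It accounts for accidental sharing, while the trouble here is unshared genes swelling the denominator. The permutation test would simply confirm that the treatments differ. Transient calls recurring at the same hotspots could instead raise similarity, so even the direction isn't assured.

You may well see lower similarity in monocultures, then, but it would not show that lasting change is less repeatable without the partner. Before making this the standard routine, I would build the lists from mutations that persist, using a rule fixed in advance, such as the same mutation exceeding 10% in each of the last three samples. Fixation would be too strict for these populations. Keep the chance correction and permutation test, and report list sizes alongside the scores, since nearly empty lists would mean there is too little lasting change to compare. Let the routine make its repeatability claim only if the gap holds for those persistent mutations.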